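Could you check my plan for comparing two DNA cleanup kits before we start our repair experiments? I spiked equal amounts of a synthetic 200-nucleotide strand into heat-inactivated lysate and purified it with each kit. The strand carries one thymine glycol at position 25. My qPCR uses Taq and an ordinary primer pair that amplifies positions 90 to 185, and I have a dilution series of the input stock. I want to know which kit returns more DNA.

Your ordinary primers will do. Placement becomes critical when Ct must distinguish damaged from repaired molecules, because Taq sometimes copies through thymine glycol. That calls for a primer covering the lesion and ending one nucleotide beyond it. Your amplicon spans positions 90 to 185, so Taq never needs to cross position 25 to make it.

Run the eluates, standards and a no-template control together. Fit Ct against log input, convert each Ct to total copies eluted, and divide by copies added. Check a diluted eluate for inhibition, then choose the kit with higher recovery.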